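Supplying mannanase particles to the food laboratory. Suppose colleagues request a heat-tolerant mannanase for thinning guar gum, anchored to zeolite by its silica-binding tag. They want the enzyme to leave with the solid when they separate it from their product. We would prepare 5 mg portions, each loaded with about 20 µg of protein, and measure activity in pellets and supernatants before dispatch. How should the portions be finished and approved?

1. Fix each portion in 100 µL of 10% glutaraldehyde, rotating for 90 minutes at 4 °C, then wash thrice. That strength holds mannanase without detectable release. Avoid 0.5%, which secures only about half as much tagged β-glucosidase.
2. Give one fixed and one unfixed portion three room-temperature soaks, five minutes apiece, in 100 µL of 1 M betaine at pH 6. Betaine frees the tag, while phosphate would let even unfixed material pass.
3. Measure both fractions. Dispatch if the unfixed enzyme moves into solution and the fixed enzyme stays entirely in the pellet.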